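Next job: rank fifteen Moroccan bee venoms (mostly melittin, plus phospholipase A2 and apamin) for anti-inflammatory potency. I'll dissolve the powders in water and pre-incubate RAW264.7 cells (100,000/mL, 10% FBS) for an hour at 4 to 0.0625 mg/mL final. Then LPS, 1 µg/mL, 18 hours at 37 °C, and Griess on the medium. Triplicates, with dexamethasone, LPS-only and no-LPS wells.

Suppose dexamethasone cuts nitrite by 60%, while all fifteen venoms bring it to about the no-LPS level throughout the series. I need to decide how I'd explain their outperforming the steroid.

Melittin lyses membranes, and my doses are in milligrams per millilitre. Even the lowest is 62.5 µg/mL of venom. Taking melittin as roughly half the mass, at about 2,850 g/mol, that gives around 11 µM, rising to 700 µM at the top. Mammalian cells generally start to lyse at low micromolar concentrations, and phospholipase A2 adds to the damage. Serum will bind some melittin, but 10% FBS is unlikely to protect such a sparse culture even at the bottom dose. Most cells would probably be dead or dying before the LPS went in.

So I'd explain the result as cytotoxicity. Dead macrophages cannot induce iNOS, and their medium will read like the no-LPS wells. That also accounts for fifteen venoms giving the same floor across a 64-fold range. Dexamethasone's 60% reduction shows that the assay works in living cells, but none of my controls measures survival in venom. I couldn't claim that the venoms beat the steroid, or rank them.

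I'll change the plan before running it. First I'll test each venom in twofold steps from about 16 down to 0.06 µg/mL, keeping the same cell density, serum, LPS and 19-hour total exposure. I'll look at the cells after the first hour and measure viability by ATP or resazurin at the end, with a detergent-killed control. One set of wells at 62.5 µg/mL will show what the original series would have done.

Then I'll compare nitrite only at concentrations that leave roughly 90% viability or better relative to LPS alone, taking both readings from the same wells. I can rank by IC50 where it falls within that range, or otherwise by inhibition at a shared non-toxic dose. If nitrite falls only as viability falls, that venom has shown no separate anti-inflammatory activity in this assay.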